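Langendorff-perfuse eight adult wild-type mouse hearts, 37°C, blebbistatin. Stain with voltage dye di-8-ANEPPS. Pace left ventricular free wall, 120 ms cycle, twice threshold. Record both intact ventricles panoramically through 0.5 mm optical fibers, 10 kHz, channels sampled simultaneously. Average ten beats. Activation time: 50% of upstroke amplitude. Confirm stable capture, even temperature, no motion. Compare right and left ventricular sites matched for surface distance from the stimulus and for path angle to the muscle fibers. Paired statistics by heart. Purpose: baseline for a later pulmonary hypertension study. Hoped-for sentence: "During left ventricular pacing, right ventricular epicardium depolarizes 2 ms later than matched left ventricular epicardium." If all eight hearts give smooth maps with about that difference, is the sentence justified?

The claim concerns when surface cells depolarize, whereas the measurement is when collected fluorescence reaches half its rise. Simultaneous sampling every 0.1 ms easily resolves 2 ms, and stable capture makes averaging reasonable. Motion and temperature are checked, while matching distance and fiber angle addresses the obvious differences in surface path.

The light, however, does not come only from the surface. Excitation penetrates a few hundred micrometers, and emitted light scatters into each fiber from below and beside its target. The optical upstroke therefore blends cells that activate at different times, and its midpoint marks roughly when half of that weighted volume has depolarized.

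This would cancel if both sites blended tissue alike, but there is good reason to doubt that. The mouse left ventricular wall is a millimeter or more thick, and fiber rotation can let deeper layers lead or trail the surface. The right wall is only a few tenths of a millimeter thick, so its signal can include the whole wall and possibly some septum. The wave also reaches it through the septal junctions and may arrive with a different tilt. Surface matching controls none of this.

Size decides whether it matters. At a transmural speed of about 0.2 to 0.3 mm per millisecond, tissue 0.3 mm deep can differ from the surface by a millisecond or more. Unequal offsets could thus supply a substantial part of the 2 ms, or hide a larger delay. Because all eight hearts share this anatomy, the bias would reproduce, give smooth maps and survive paired statistics. Right ventricular thickening in pulmonary hypertension could then change the bias itself.

A true epicardial delay is plausible, but these results would not justify the sentence as written. Keep the experiment and report: "During left ventricular pacing, the depth-averaged optical upstroke reached half amplitude about 2 ms later at right ventricular sites than at matched left ventricular sites."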